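A hasty reader of a malaria parasite screen takes every gene that resists disruption to be essential. However, disruption sometimes fails for technical reasons, and a faulty construct fails again on repetition. Where most genes are dispensable, these failures can outnumber the real requirements. In general, a large ordinary class needs only a modest error rate to crowd a small exceptional one.

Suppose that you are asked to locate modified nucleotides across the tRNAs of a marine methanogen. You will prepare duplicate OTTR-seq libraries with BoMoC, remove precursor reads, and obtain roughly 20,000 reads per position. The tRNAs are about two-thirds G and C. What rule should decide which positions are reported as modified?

This job also seeks a minority through a signal that the majority sometimes gives, which tends to inflate the count.

| Gene screen | tRNA map |
|---|---|
| Many dispensable genes | Many unmodified positions |
| Failed disruption | Raised misincorporation |
| Persistently troublesome construct | Persistently noisy site |
| Too many essential genes | Too many modifications |

The match is incomplete, because misincorporation is a graded signal whose background is known to differ by base. Apparently unmodified G and C often exceed 5%, so a uniform 5% rule isn't conservative. At this depth, noisier sites pass even a base-specific significance test.

Make the rate threshold base-specific as well. First test each position against the 75th percentile of rates for its reference base, and apply Benjamini–Hochberg adjustment. Among sites with adjusted p < 0.05, assign high confidence above **10% for G or C** and **5% for A or U**, treating these as empirical starting values. Put the remaining significant sites in a moderate-confidence tier, which will mix noise with real but weak signals.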